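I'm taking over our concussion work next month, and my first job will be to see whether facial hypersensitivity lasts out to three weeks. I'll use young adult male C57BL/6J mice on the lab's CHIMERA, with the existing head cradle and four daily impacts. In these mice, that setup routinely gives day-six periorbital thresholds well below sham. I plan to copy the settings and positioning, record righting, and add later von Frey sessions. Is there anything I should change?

Most people would start by copying the house protocol, and here that is right. Copying goes wrong when energy, hit count and righting are the only evidence, since impacts about 5 mm ahead of bregma delay righting much as bregma impacts do but leave day-six thresholds near sham. Our setup already produces low periorbital thresholds in the same kind of mice, so the allodynia itself has been demonstrated. I have no reason to move the head or compare sites. I'll keep the protocol, test blind against shams as usual, and add the later sessions.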